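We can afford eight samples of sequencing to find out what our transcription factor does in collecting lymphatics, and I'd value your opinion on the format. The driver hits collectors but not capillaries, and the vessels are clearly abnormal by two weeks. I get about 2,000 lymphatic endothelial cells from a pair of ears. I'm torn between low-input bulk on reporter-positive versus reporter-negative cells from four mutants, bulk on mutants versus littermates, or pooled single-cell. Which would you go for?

I'd go for pooled single-cell, with four independent mutant pools and four littermate control pools. Collectors are a minority of ear lymphatic endothelium, and abnormal ones may have lost valve cells or become capillary-like. Bulk struggles to separate those shifts from changes in gene regulation.

- Pool four or five mice per sample, balanced for sex. From 8,000 to 10,000 sorted cells, expect to recover a few thousand.
- Sort all live CD45-negative, CD31-positive, podoplanin-positive cells, so the untargeted capillaries reveal secondary effects.
- Use Cre-positive, reporter-positive controls, process both genotypes together, and add the reporter to your reference genome.
- Harvest as early in the phenotype as yield allows, to favour direct effects.
- Compare genotypes by pseudobulk within each subtype, with pools as replicates.

If that is too many mice, or the budget only covers eight bulk libraries, sort reporter-positive cells from four mutants and four Cre-positive controls straight into lysis buffer. A few hundred cells each will do for a Smart-seq-style protocol. I'd skip positive versus negative within mutants, because that mostly compares collectors with capillaries. Nor are those capillaries a safe baseline: they keep the gene, but their junctions can be disorganised by two weeks if they drain into badly damaged collectors.

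Before committing, do one trial sort of each genotype and count the reporter-positive cells. Collectors can be harder to digest out, and if they are scarce you can enrich for them before loading.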